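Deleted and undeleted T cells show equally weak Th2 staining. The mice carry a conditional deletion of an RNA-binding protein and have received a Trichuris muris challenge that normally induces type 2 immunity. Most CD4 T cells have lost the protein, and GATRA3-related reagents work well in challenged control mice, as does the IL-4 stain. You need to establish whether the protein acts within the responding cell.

Most people first try Th2 polarization in culture, but added IL-4 can bypass a real requirement. In your mice, the deleted majority may be starving escapers of IL-4, concealing an intrinsic defect. That explanation is not firmly established, so supply competent neighbors and check. Reconstitute irradiated hosts with congenically distinct control and mutant marrow at 1:1, wait at least eight weeks, and challenge. Compare donor GATA3+ IL-4+ frequencies within each mouse. Mutants failing beside responding controls have an intrinsic defect. If both recover, suspect the environment. If neither does, reduce the mutant share.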